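How much function can disappear before an assay notices? After a receptor gene is deleted in part of a mouse's brain, RNA staining and behaviour can seem nearly normal while electrodes find many neurons without receptor currents. The cells that retain the gene probably dominate the stain, and may be enough to sustain the behaviour.

In bacteria, a sensor kinase can lose much of its activity and still control a reporter gene fully. Only a closer measurement, of the purified enzyme's rate, shows the damage. In each case, what remains appears sufficient to produce a complete-looking result.

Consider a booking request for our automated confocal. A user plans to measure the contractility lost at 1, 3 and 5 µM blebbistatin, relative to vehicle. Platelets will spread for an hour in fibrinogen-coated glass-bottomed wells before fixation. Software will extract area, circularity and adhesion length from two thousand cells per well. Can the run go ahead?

We would ask for a redesign. Myosin stands where the receptor and kinase did, and shape is the distant outcome. About half the traction is gone at the lowest dose, yet circularity changes only above about 16 µM, and area holds even at 100 µM. The likely reason is that little activity is needed to assemble a normal-looking platelet. Thousands of cells would give a nearly flat curve and a false impression of resistance.

Here the closer measurement can still be made by imaging, because 3 µM already loosens the packing inside bundles and adhesions, although whether 1 µM does so needs testing. Book STED, with pixels of about 20 nm, for actin intensity per bundle width and myosin IIA cluster intensity. Book STORM on separate coverslips for vinculin nanocluster area and density. Begin with 3 µM against vehicle, expecting lower intensities and larger, more sparsely filled vinculin clusters. Stain each donor's samples together, select regions blind in 20 to 50 cells per condition, and confirm the force reduction on micropost arrays.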